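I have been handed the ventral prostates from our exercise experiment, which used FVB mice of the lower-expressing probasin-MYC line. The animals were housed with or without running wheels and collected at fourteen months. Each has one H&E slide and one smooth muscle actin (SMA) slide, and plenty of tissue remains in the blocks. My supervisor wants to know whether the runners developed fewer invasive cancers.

These slides capture lesions at different points in a progression. MYC first produces prostatic intraepithelial neoplasia (PIN), which becomes cribriform, and microinvasion then buds from the cribriform glands. Muscle disappears before basal cells do, so a gland can lose almost its whole sheath while still in situ. If I count bare glands as cancers, I will overcount.

What I need most is therefore a basal stain. I will order adjacent sections for H&E, SMA and keratin 5, with benign glands as positive controls. Luminal keratins would be useless because PIN and carcinoma both express them. SMA will lead me to suspect borders, where I will search for flattened basal cells and assign a category.

1. PIN has polarized atypical cells, open lumens and a largely intact basal layer.
2. Cribriform PIN has disordered layers bridging the lumen, some basal cells and no stromal entry, however little SMA remains.
3. Apparent microinvasion has small buds entering stroma through SMA gaps. I will note whether basal cells persist.
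4. Unequivocal carcinoma infiltrates stroma or fat and has no basal cells. Since survivors can be sparse, I will confirm their absence on another level.

I must not demand striking nucleoli, because microinvasive cells look less atypical than PIN. Nor will I require Nkx3.1 loss or stronger MYC staining. Nearby lymphocytes are only supportive.

These criteria are descriptive, with no established error rates or size cutoffs. I will score a pilot set with and without keratin 5 to estimate my overcalling, then fix the counting rules before starting the cohort. Microinvasion is plausible at this age, since it appears around twelve months. My supervisor will get two separate comparisons of runners and controls, one for apparent microinvasion and one for unequivocal carcinoma.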